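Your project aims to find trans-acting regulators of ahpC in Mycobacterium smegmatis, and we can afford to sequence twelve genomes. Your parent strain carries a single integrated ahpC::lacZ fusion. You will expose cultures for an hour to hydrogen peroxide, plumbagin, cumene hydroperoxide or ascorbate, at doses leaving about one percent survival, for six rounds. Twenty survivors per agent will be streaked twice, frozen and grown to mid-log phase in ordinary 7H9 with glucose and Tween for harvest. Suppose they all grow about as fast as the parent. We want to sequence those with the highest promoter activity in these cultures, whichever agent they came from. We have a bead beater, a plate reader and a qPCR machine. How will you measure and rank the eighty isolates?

The cells you will harvest are several steps removed from the selection. They will have been streaked twice, frozen and regrown without oxidant, so what you are comparing is heritable promoter activity in ordinary medium.

Beta-galactosidase reports that well provided the enzyme is made, survives and is diluted similarly in every strain. Oxidants could damage it, and plumbagin or ascorbate could interfere with a colour assay, but none should remain after so much regrowth. Slow growers can accumulate a stable reporter and look falsely active, but yours grow like the parent. I therefore see no reason to replace the reporter with eighty RNA preparations.

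The familiar Miller assay also relies on cells being equally easy to permeabilise and on turbidity tracking biomass. Those assumptions suit E. coli better than mycobacteria, and your selection could favour altered envelopes or clumping. Bead beating and dividing by soluble protein should largely remove both problems, since incomplete breakage lowers enzyme and protein recovery together.

A mutation within the fusion, or its amplification, could give a high signal without any trans-acting change. I expect that to be uncommon, because you selected for survival and extra LacZ offers no obvious protection. Some survivors may be siblings, which would cost you diversity but would not make their measurements wrong.

I would grow three independent cultures of each isolate to the same mid-log density, randomised across batches with the parent in each. Wash and bead-beat them cold, clear the lysates, and follow ONPG hydrolysis at 420 nm in the plate reader. Divide the blank-corrected linear rate by protein, express it relative to that batch's parent, and rank all eighty together by mean log ratio. As the one check before sequencing, measure native ahpC against sigA by qPCR in the top sixteen, and send the twelve highest-ranked whose native transcript is also raised. I am fairly confident this will identify the strongest isolates, though the order near the cutoff may be mostly noise.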